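**Interpreting a failure to match**

Every method of recognition has a limited repertoire, and variants outside it are reported as though they were not there.

In peptide research, a scattering peak at 4.8 Å is the accepted mark of β-sheets. Certain fibrils give a peak near 6 Å instead, perhaps because their strands pack differently. Infrared spectroscopy still reveals sheets that scattering alone would have dismissed.

In subsurface ecology, contaminant DNA is often identified from catalogues of the usual offenders. These chiefly cover bacteria, so an introduced archaeon goes unflagged and may be described as an inhabitant. The two cases share no physical mechanism, only excessive trust in a negative.

**Worked case**

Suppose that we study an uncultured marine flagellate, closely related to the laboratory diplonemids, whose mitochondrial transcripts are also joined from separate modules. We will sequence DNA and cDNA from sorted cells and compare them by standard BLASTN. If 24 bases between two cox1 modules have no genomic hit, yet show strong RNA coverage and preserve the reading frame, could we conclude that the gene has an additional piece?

The claim would rest on a negative from a tool whose repertoire is nearly identical sequence. The absent hit resembles the absent peak, and the new piece would be our falsely declared inhabitant. In studied diplonemids, dense A-to-I and C-to-U editing often disguises module ends, making them look like missing mini-modules. In this relative that is only a suspicion, but coverage and reading frame fit either explanation.

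To decide, take some 35 genomic bases after the upstream match and before the downstream match, in transcript orientation. Extend both without gaps, tolerating genomic A against cDNA G and genomic C against cDNA T. If this editing is responsible, one flank or both together should supply the stretch, and DNA reads should show the unedited bases. In that event, keep the module count unchanged. Otherwise, search all contigs and raw reads with equal tolerance, and report the stretch as unassigned until its source is found.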